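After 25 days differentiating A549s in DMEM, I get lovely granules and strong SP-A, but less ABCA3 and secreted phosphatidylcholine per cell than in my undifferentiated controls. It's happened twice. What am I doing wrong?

My best bet is that you're harvesting too late. In unpassaged A549s in DMEM, ABCA3 and phosphatidylcholine secretion peak at about a week. By day 25, metabolism has slowed, phosphatidylglycerol synthesis has almost stopped and many cells are dying, probably from crowding. These cultures can look mature because they stop growing, store neutral lipid and regain SP-A. Your granules could be lipid droplets or lysosomes, so neither they nor SP-A prove you have lamellar bodies.

Seed about 3,000 cells per square centimetre from one low-passage stock in low-glucose DMEM, with 10% serum from the same lot and 2 mM glutamine. Feed every two to three days without splitting, go serum-free on day 5 and harvest on day 7. The exact peak may differ in your hands, so compare days 4, 7 and 10 once, each after 48 hours without serum. Ham's F12 is used for long-term lamellar body formation, but is unlikely to rescue secretion.

- Check viability with annexin V and propidium iodide, since dying cells release membrane lipids.
- To identify the granules, co-stain for neutral lipid and ABCA3. Lamellar bodies should have ABCA3-positive rims, and electron microscopy settles doubtful cases.
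- To separate storage from poor production, measure phosphatidylcholine in cells and medium, with and without a secretagogue such as 100 µM ATP. Collect without serum, which contains phosphatidylcholine.
- Normalise to DNA, since old monolayers are hard to count, and check that your reference genes stay stable.

If harvesting earlier doesn't help, try a fresh authenticated stock. A549 cells are a limited surfactant model, so primary or iPSC-derived type II cells are the fallback if regulated secretion is essential.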